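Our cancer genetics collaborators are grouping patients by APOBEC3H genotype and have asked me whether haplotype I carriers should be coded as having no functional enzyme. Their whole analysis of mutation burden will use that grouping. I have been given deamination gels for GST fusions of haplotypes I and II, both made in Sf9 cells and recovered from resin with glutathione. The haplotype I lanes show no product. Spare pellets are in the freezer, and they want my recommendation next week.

I can't call these carriers null from those lanes. Insect-cell GST-haplotype I can work on the resin and go silent once eluted, so I could be building a purification artefact into every patient comparison.

I need fresh captures, assayed on the beads straight after washing. I'll combine 18 µL of 50% slurry with 2 µL of 1 µM labelled single-cytosine DNA and keep it suspended for two hours at 37°C. Then I'll treat the supernatant with uracil DNA glycosylase followed by alkali, run a denaturing gel, and calculate product/(product + substrate) from background-corrected bands. Catalytically dead E56A beads and a tube without glycosylase should both be blank.

I also have to match the haplotypes by stained band. At equal enzyme amounts I expect similar activity, although haplotype I is roughly tenfold less abundant in human cells. Because the elution loss has never been well quantified, I'll include a matched eluate from the same batch.

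If the beads make product, I'll recommend coding haplotype I as active but scarce, separate from true nulls.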